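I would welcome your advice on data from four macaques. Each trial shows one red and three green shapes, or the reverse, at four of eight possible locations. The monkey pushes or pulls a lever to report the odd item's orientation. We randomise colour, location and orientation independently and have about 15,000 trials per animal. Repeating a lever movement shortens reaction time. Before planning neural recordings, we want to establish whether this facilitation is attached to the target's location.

Extend the analysis to about eight trials back, and measure transfer between locations separately at each lag. The latest movement may help only at its own target location while earlier movements help elsewhere. Even a tightly estimated zero from adjacent trials would leave your question open.

Build the history columns before discarding any trials, so that the lags stay correct. For each lag k, score movement as R_k = +0.5 for a match and −0.5 for a mismatch, and score colour, C_k, the same way. Let P_k say whether the present target location contained the target, a distractor or nothing. Store the separation between targets as d_k.

Fit one mixed model of reaction time containing R_k, P_k, their interaction and C_k for every lag, letting effects differ among monkeys. For each position category, graph switch-minus-repeat time against lag with confidence intervals. With only four animals, inspect each individually too.

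Decide beforehand on an older window, perhaps lags two to five, and the smallest benefit that matters. Test different-location facilitation at lag one and averaged over that window, then test the contrast. Both intervals must exclude your meaningful benefit before you claim strict specificity.

Now swap the movement terms for H = Σ R_k × λ^(k−1) × g(d_k), with retention λ between zero and one. Try a global rule with g always 1, a local rule with g equal to 1 at zero separation and 0 otherwise, and a graded rule with g = exp(−d/σ). Obtain each monkey's λ and σ by maximum likelihood and rank the rules by AIC.

Finally, score predictions on withheld blocks and draw the predicted lag curves over the observed ones. A winning model can still exaggerate early transfer and miss later transfer.

Support for the delayed effect is slender and comes from people. Your monkeys may differ, and finding it would not identify a neural mechanism.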